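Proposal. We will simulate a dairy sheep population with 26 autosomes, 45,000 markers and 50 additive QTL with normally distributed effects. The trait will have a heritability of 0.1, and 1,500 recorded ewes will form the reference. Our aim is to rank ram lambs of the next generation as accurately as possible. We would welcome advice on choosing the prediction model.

Review. The choice turns on how the signal is distributed: there are very many predictors and few causes. A method that expects every predictor to matter equally gains little from that arrangement, while one that picks among them can spend its limited information on the strongest.

Here GBLUP is the evenhanded method, since it gives all markers the same prior variance, and a random forest is the selective one. A handful of your 50 loci will carry much of the genetic variance, and trees can probably exploit the markers beside them. Defaulting to GBLUP because the trait is additive and the records noisy could therefore cost some accuracy.

With about 50 QTL, a tuned forest can beat GBLUP on a purely additive trait, and 1,000–2,000 records at your heritability favour it. Expect a modest margin, and note that the evidence comes from one simulation design. Tune on a separate replicate, then fit both models to the same 20 replicates. Correlate the lambs' predictions with their true breeding values, and report the paired difference with its standard error. Repeat with 100 and 5,000 QTL, where the forest's accuracy should fall while GBLUP's barely moves, and adopt the forest only in the scenarios where it leads.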